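More MPP8 on a gene means more HUSH, or so anyone studying that silencing complex might think, since MPP8 is one of its parts. From my reading, though, the protein keeps other company, and can accumulate while HUSH departs. Following TASOR, the subunit that defines the complex, reveals the loss.

Stool sequencing has a similar trap. In short bowel syndrome, a majority vote among a bile acid pathway's genes declares it present far too often, probably because other bacteria contribute similar enzymes. A more exclusive gene, baiE, appears to do better. Each time, the convenient signal has more sources than its name suggests.

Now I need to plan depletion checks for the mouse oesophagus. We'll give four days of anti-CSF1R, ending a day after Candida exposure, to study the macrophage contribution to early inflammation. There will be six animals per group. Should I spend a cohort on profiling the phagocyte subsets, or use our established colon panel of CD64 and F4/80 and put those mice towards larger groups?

The colon panel assumes that its signals have the same sources in the oesophagus. Having two markers is little comfort, since shared features can agree as falsely as those stool genes do. If the antibody removes some other cell that carries them, larger groups would only make me more confident of a macrophage loss that I had overstated.

Just upstream, in the acutely infected tongue, this length of blockade largely deletes Langerin⁺ dendritic cells, CD64-high though they are, and leaves Langerin⁻ macrophage-like cells at around control numbers. With no known explanation, I can't assume that the oesophagus follows either tongue or colon.

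I'll profile first. I'll try the trypsin and collagenase digest used for tongue, split CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, and use Zbtb46 as independent evidence of dendritic identity. Bead counts against infected isotype controls, with Ly6C⁺CCR2⁺ monocytes tallied separately, should show which populations actually decline.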